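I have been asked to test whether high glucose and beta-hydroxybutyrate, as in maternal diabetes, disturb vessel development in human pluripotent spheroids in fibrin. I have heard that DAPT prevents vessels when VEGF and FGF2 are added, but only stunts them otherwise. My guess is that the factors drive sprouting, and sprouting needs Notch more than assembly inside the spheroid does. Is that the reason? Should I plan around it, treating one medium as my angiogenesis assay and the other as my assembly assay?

The DAPT effect is real in one human line, and perhaps others. The factors also do increase early outward sprouting there, while basal networks start mostly inside the spheroids. But nobody has established my link between those facts. DAPT might instead interact with strong growth factor signaling, however the vessels form. I therefore cannot label the media by mechanism, or call a supplement-only hit angiogenesis-specific.

What I should plan around is that similar controls can conceal different responses. Picking the supplemented medium would not make me safe either, because it understates vessel loss with LDN-193189. I don't know how my metabolites will behave.

First I'll confirm that our line forms basal networks. Then I'll treat on days 2–12 in LaSR, with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshing every three days. Each medium gets its own vehicle and osmotic controls. I'll image on days 6 and 14, measure final area, branch count, length and diameter, and score sheets and rounded cells separately. I'm ordering enough fibrinogen for both media and will report the results by medium.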